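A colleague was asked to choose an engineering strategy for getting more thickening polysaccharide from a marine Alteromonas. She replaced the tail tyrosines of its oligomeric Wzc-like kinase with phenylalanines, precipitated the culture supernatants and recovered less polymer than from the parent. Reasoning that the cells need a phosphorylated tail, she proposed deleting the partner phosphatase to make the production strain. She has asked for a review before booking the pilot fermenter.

A phenylalanine mutant's yield reflects the loss of the tyrosine hydroxyls as well as the loss of phosphorylation. In these kinases, an unphosphorylated tail can attach to the next subunit through such a hydroxyl. Either phosphate or phenylalanine can release it. Her poor producer may therefore resemble the phosphorylated state, in which case deleting the phosphatase would cut yield too.

The booking should wait for three strains with normal tails: a Walker A lysine-to-alanine kinase mutant, the phosphatase deletion and their combination. She should retain the kinase protein, since export may need it, and weigh polymer from all three against the parent.

If kinase inactivation lowers yield and the deletion raises it, her proposal stands. If the reverse happens, the inactive kinase is the production candidate. If both lower yield, neither is suitable. The combination should match the inactive kinase if the phosphatase acts through it. Blots should confirm that the kinase is present and that its phosphotyrosine signal in the deletion disappears in the combination.

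Evidence for misleading tail mutants comes from one organism, so either direction remains possible here.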